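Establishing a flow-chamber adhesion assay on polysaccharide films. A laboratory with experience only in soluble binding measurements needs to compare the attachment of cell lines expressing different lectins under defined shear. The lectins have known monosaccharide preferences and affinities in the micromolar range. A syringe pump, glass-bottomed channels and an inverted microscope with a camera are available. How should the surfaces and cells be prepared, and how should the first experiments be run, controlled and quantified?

Start with a detachment assay, which suits weak lectins. Coat channels with biotinylated BSA (0.5 mg/mL), streptavidin (50 µg/mL) and biotinylated polysaccharide (50 µg/mL), then block with 1% BSA. Check uniformity with a fluorescent lectin.

Harvest without trypsin, match surface expression, and suspend single cells at a million per mL in calcium-containing buffer. Degas it, since bubbles strip cells.

Let cells settle for ten minutes, then double the shear every 30 seconds from 0.25 to 32 dyn/cm², using the channel manufacturer's flow conversion. Image fixed central fields and compare the shear that detaches half the cells across three independent days.

Include parental cells, polysaccharide-free channels and 50 mM competing sugar. If nothing detaches, reduce the coating. If cells with a lectin for terminal GlcNAc won't attach to chitin, accessible chain ends may be scarce, so compare untreated films with lightly chitinase-digested, washed ones. To measure capture, perfuse at 0.25 to 1 dyn/cm² and count attachments per minute.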